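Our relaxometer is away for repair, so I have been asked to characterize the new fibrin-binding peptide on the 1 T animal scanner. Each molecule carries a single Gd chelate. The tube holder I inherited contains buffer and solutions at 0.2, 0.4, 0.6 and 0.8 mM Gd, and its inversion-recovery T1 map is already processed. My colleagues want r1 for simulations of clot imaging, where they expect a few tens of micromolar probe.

These tubes all sit well above the concentration that matters. If the peptide clusters as it becomes more concentrated, slower tumbling will raise r1, whichever instrument reads it. A regression over this fourfold range could look excellent and still give the simulations too high a value. A factor of two seems possible, although the evidence covers few peptides and the size depends on field and temperature.

I will refill the holder from a Gd-assayed stock with eight levels from 0.02 to 2.5 mM, choosing inversion times that cover both the shortest and longest T1. Extra buffer and dilute tubes will go in different positions, because a small baseline bias produces a false trend proportional to 1/c.

Then each tube gets its own r1, calculated as [1/T1(tube) − 1/T1(buffer)]/c in seconds and mM Gd. I will plot these with error bars against log c. If they are level, I can fit a line. Otherwise I will hand over the curve and its dilute plateau, or flag the lowest reliable value as a probable upper bound. Relaxivity on fibrin needs its own measurement.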